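Replacing a yeast's methanol-induced activator gene, MIT1 or MPP1, with one copy driven by the GAP (TDH3) promoter impairs growth on methanol. Komagataella phaffii (Pichia pastoris) grows slowly, and Candida boidinii does not grow at all. Transcripts for alcohol oxidase and dihydroxyacetone synthase (DAS) fall in both. Be alert whenever you plan to make a "strong constitutive" promoter the only source of a normally induced regulator. The strain can grow normally on glucose or ethanol, pass your routine checks, and then fail in the condition you built it for.

The cause is too little activator. Despite the promoter's reputation, one GAP-driven copy does not supply enough on methanol.

If you need the GAP promoter, add copies. Two restore normal growth in K. phaffii. In C. boidinii, three give only slow growth and still make less activator transcript than the induced native promoter. These extra copies do not restore the normal response to methanol concentration, in which expression peaks near 0.1% methanol. That pattern is lost for DAS in both species and for alcohol oxidase in K. phaffii. One copy under the native promoter preserves it. More copies are not always better: in C. boidinii, a second native-promoter copy lowers target transcripts and slightly slows growth.

Formaldehyde lingers in the slow-growing GAP-driven cultures, and its toxicity is a possible link between low activator and slow growth, although none is detected in the C. boidinii culture that fails to grow. Alternatively, the cells may simply have too little enzyme to assimilate methanol.

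Before relying on a GAP-driven strain, grow two or three clones of verified copy number beside a native-promoter control for several days, with your working methanol concentration as the sole carbon source. If they lag, add a copy and retest, and return to the native promoter if the lag persists.

The defect is established for these two yeasts in methanol batch culture. That does not settle what happens with other species, regulators or constitutive promoters, in fed-batch or methanol-free production, or when GAP-driven copies supplement an intact native gene. In those cases, make the same comparison under your own working conditions, and measure product yield if that is your goal.

If you need constitutive expression and growth on methanol, start with two GAP-driven copies in K. phaffii. If you need the normal response to methanol concentration, or full growth in C. boidinii, keep one copy under the native promoter.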